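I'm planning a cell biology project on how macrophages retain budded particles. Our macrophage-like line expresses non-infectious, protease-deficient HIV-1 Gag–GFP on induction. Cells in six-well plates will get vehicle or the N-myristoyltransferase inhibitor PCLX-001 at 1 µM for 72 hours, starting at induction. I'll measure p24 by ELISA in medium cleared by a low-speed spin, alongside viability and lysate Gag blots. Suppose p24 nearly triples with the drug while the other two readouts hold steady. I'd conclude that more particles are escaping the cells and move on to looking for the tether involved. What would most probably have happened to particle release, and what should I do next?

More p24 in the medium, with steady viability and cellular Gag, would ordinarily suggest better release, and macrophages do retain particles in surface-connected compartments. Yet Gag needs its N-terminal myristate to bind membranes and bud efficiently. Because the drug is present from induction, much of the Gag should be made without it. Losing a tether could briefly free existing particles, but there should be little preexisting stock here.

Could the ELISA signal rise while budding falls? A low-speed spin leaves soluble protein and small vesicles in the medium along with particles. Unmyristoylated Gag remains largely cytosolic and could escape through modest leakage or nonviral secretion during 72 hours of drug stress. If the cells hold far more Gag than the medium, loss from a few percent of them could triple the signal without noticeably changing viability or the blot. Moreover, p24 assays often detect uncleaved Gag poorly, so a shift toward unassembled or clipped protein with more accessible epitopes could raise the reading disproportionately. Disabling the viral protease does not prevent clipping by cellular proteases.

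The tether explanation requires enough Gag to remain myristoylated for budding while a host retention mechanism is preferentially disabled. That is possible with partial inhibition, but it fits sustained exposure to a potent inhibitor less well. Most probably, true particle release fell, and the extra p24 represents Gag outside properly budded particles. The fall is the more confident inference, while the route of escape is uncertain.

Before seeking a tether, pellet the cleared medium through a 20% sucrose cushion and blot the pellet and soluble fraction for Gag, comparing full-length pelleted Gag with the lysate level. Test the pellet for protease protection with and without detergent, since aggregates also sediment. A retention search becomes worthwhile only if membrane-enclosed Gag increases.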